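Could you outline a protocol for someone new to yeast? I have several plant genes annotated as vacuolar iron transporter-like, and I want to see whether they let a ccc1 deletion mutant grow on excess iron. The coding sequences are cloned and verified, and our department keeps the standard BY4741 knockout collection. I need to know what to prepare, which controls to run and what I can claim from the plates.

Your most consequential choice is the strain. The collection mutant is convenient, but VTLs capable of rescue in DY150 can show none in BY4741. Testing more transformants will not uncover this.

1. Ask another laboratory for DY150 Δccc1 and its wild-type parent. DY150 derives from W303, so deleting CCC1 in another W303 strain is a fallback, provided you validate it.
2. Place each gene in a galactose-inducible vector such as pYES2 and transform the mutant.
3. Prepare three controls in that same background: wild type with empty vector, mutant with empty vector, and mutant with Arabidopsis VIT1. Add a VTL known to complement if you can, since VIT1 may work under conditions that hide weaker activity.
4. Bring the cultures to equal density and spot fivefold serial dilutions onto uracil-free synthetic galactose agar, both unsupplemented and with 5 mM FeSO4.
5. Read the controls first. All strains must grow on the unsupplemented plate. On iron, the empty-vector mutant should struggle while the positive controls grow. Titrate the iron if the contrast is poor.
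6. Judge each candidate against the empty-vector mutant, because rescue may be partial.
7. If you try BY4741 while waiting, repeat every negative in DY150 before other troubleshooting. Meanwhile, report only that the gene did not complement in BY4741, and that this is inconclusive because background can affect the outcome.
8. For negatives in DY150, reduce the iron and check whether the protein accumulates and where it goes. Continued failure still leaves transport in the plant possible.

Rescue supports removal of iron from the cytosol. It does not tell you whether the iron enters the vacuole or leaves the cell, which other metals are carried, or where the protein sits in plants.

The strain advice rests on little evidence, and BY4741 may serve for some transporters. Plating both backgrounds together will tell you about yours. The advice is not established for iron uptake assays or other metals.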